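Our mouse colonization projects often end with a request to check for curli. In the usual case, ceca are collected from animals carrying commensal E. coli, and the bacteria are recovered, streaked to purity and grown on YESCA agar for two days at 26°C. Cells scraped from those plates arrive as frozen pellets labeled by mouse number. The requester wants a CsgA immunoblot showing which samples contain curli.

Curli within intestinal tissue can withstand one formic acid treatment and remain in the gel well, which is why tissue gets three rounds of acid, freezing and lyophilization. These pellets were grown on agar and contain no tissue. Use the ordinary single treatment.

1. Resuspend the cells and take equal amounts by optical density, so that lanes are comparable. Include a known curli producer and a csgA deletion strain grown alongside them to check detection and specificity.
2. Pellet each aliquot and boil it in 500 µL of SDS sample buffer for 10 minutes. Most cell proteins dissolve, while curli fibers stay intact.
3. Collect the insoluble material at 25,000 × g for 5 minutes and rinse it twice with 500 µL of water to remove detergent and dissolved protein.
4. Mix it with 500 µL of 90% formic acid to release CsgA subunits. Use the fume hood, because the acid is volatile and corrosive.
5. Hold at −80°C for 1 hour, then lyophilize for 24 hours on the acid-compatible unit, since leftover acid disturbs electrophoresis. One pass usually suffices for cultured cells, so go directly to the gel.
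6. Dissolve in 50 µL of 1× SDS sample buffer and clear at 25,000 × g for 2 minutes. Load 20 µL promptly, unboiled, to give the subunits little time to reassemble.
7. Separate on a 5% stacking and 12% resolving gel, transfer it whole, and probe for CsgA. Acid-treated purified curli identifies the monomer at about 15–17 kDa and any dimer.
8. If the controls behave, report a CsgA band as positive and an empty lane as no curli detected under these growth conditions.

State on the report that the result describes the isolates on agar. It does not establish whether they made curli in the mouse.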